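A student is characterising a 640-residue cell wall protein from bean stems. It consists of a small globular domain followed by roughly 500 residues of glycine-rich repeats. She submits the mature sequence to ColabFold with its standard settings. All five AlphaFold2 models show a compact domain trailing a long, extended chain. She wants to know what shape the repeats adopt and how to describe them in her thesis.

A prediction can rest on a well-aligned domain and almost unaligned repeats at the same time. ColabFold's MMseqs2 search can miss low-complexity relatives, probably because it suppresses compositionally biased matches, and uncovered repeats tend to emerge as coil. Five models sharing that alignment share its weakness.

Before describing the repeats, count the non-gap sequences at each residue and search again with Jackhmmer, which can recover hundreds of times more sequences. Leave the repeats unmasked, search UniRef90, small BFD and MGnify, and merge the hits. Begin with minimums of 50% query coverage and 20% identity, lowering coverage if the small domain loses its homologues. Confirm that the repeats gained depth, predict five models with eight ensemble passes, and relax them with Amber.

Report depth and pLDDT by domain for both searches. A fold that recurs across independent runs is an alignment-dependent hypothesis, even at pLDDT near 50. Test it against diffraction or NMR data, because evidence for this approach is limited, AlphaFold2 can invent solenoids, and some repeats really are disordered.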